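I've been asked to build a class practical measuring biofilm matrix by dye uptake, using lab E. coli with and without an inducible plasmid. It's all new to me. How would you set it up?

I'd use Congo red depletion: matrix binds the dye, students spin the cells down, and a paler supernatant means more matrix. Ask a biofilm lab for a tested K-12 strain with inducible csgD, which switches on curli fibres, plus its empty-vector partner. The host matters, since standard K-12 makes no cellulose and curli production varies.

Give each group both strains, with and without inducer, in triplicate. Dilute starters 1:100 into 2 mL salt-free LB with 40 µg/mL Congo red and shake at 28°C for 24 to 48 hours. Typical inducers are 0.1 mM IPTG or 0.2% arabinose, depending on the promoter. Include cell-free references with identical additives. Ampicillin selection is fine, but gentamicin can precipitate the dye and mimic binding, so if that is your marker, use it only in the starters and wash them before diluting.

In session two, students spin 1 mL at full microfuge speed for five minutes and read the supernatant at 490 nm against dye-free medium. Percentage bound is 100 × (1 − sample/reference). Parallel dye-free cultures let them compare growth by OD600.

Pilot it twice, aiming for visibly redder induced pellets, and keep those data for groups whose tubes fail. Prepare the dye solution yourself and provide gloves, as Congo red is classed as a carcinogen.

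For a single session, grow the cultures beforehand. Without a spectrophotometer, spot them on Congo red agar and compare colour after two or three days.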